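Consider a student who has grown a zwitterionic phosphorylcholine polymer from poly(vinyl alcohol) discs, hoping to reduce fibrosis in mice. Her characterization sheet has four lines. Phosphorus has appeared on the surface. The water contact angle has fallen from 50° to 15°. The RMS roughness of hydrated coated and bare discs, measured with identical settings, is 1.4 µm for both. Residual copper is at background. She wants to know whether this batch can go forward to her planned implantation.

Compare the roughness of the coated and bare discs first. They match, so she should go ahead with this batch.

Why did we look there? When a brush grows unchecked to micrometre thickness, it can make a hydrogel several times rougher. Such a surface wets beautifully, yet it can provoke much more fibrosis than the bare gel, probably because the texture outweighs the benefit of hydration. A steep fall in contact angle can be a hint that this has happened. But she has measured the texture directly, and her coating has added no roughness. She therefore has no reason to remake the discs with shorter chains.

We can read the remaining lines in the ordinary way. The phosphorus shows that the polymer is present, the lower angle shows a more hydrophilic surface, and the copper result shows that washing worked. She should implant coated discs alongside bare controls, then compare how often capsules form, how thick they are, and how much collagen they contain per area. Those measurements will tell her whether the coating works.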